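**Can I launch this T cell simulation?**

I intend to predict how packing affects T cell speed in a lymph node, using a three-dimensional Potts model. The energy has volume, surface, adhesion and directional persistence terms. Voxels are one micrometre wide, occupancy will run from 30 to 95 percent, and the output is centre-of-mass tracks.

**Accepted answer**

You're reducing a deformable object to a point. An average position exists even for something that has come apart, so it can make impossible motion look ordinary.

Nothing in your energy guarantees that a cell's voxels stay joined. At high occupancy, propelled cells might slip through each other in pieces, and you would conclude that packing helps T cells travel. Potts models with persistent motion can show a speed-up, apparently for this reason, that reverses when connectivity is enforced. Whether yours does needs checking.

Export the voxel labels, inspect crowded runs, and plot the fraction of cells with multiple components against occupancy. Rerun the entire range with a connectivity constraint as the only change, then make sure solitary cells still move realistically. Be especially wary if speed rises while persistence time doesn't, and interpret a speed-up only if it survives in whole cells.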